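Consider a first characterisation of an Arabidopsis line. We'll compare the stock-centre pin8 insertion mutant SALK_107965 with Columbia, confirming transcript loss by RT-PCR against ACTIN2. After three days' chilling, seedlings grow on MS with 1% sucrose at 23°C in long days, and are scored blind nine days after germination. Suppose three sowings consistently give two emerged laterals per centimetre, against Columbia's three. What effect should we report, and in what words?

Comparing a mutant with its wild type assumes that the two differ mainly at the gene of interest. SALK lines were made in Columbia, so you have the right comparator, although they can carry additional insertions or rearrangements, and repeated sowings would reproduce the effects of those too. To explain your result, a second lesion would have to be common in your seed stock and itself reduce branching by a third. That is possible, but less likely than an effect of the disrupted auxin transporter, given how strongly lateral roots depend on auxin. For a first characterisation, it is handled by naming the line in your claim.

The RT-PCR relies on the transcript being detectable in the tissue sampled. PIN8 is strongly expressed in pollen and weakly in seedlings, so ACTIN2 alone doesn't establish adequate sensitivity. Your Columbia sample provides that check: a clear PIN8 product there and none in the mutant supports transcript loss. The root assay itself is being used on just the material and conditions it suits. Expressing counts per centimetre allows for modest differences in root length, and the word "emerged" leaves open whether fewer primordia form or fewer grow out.

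I would report a reduction of about one third, in these words: "Nine days after germination on MS with 1% sucrose, pin8 (SALK_107965) seedlings had an approximately 33% lower density of emerged lateral roots than Columbia (two versus three per centimetre of primary root) in three independent sowings, consistent with a role for PIN8 in promoting lateral root development." Complementation or a second allele would be the natural next step to establish that PIN8 loss is the cause.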